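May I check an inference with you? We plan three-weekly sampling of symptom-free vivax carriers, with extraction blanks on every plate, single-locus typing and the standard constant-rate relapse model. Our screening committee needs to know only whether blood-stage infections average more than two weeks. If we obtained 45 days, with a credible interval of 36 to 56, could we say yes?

Contamination could mimic persistence, but your blanks provide the check for that.

Your design does let a continuing episode be confused with a returning one, and such ambiguity allows a model to misjudge lengths systematically. Here it tends to read long vivax infections as short ones linked by same-genotype relapses, so the true mean could be well beyond 56 days.

To mislead your committee, however, that error would have to carry the estimate across the two-week threshold. Your whole interval would already be above it, and undoing an underestimate would only move it further above. You need no additional analysis for this decision. Give them the fit and say yes, the evidence supports an average longer than two weeks.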